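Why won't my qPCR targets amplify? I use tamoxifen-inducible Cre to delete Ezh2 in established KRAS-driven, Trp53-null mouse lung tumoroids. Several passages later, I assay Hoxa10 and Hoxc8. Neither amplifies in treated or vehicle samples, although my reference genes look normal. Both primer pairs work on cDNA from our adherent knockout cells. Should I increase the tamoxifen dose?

Blot for EZH2 and total H3K27me3 before changing the dose, because a complete knockout can give exactly this result. Adherent cells of this model switch Hox genes on, whereas tumoroids preserve H3K27me3 at those promoters and leave them off.

Report both targets as undetected, without calculating fold changes from substituted Ct values. Add Foxp2, a lung-lineage gene that loses the mark in 3D. Evidence beyond this model is thin, and your deletion timing could matter, so check by ChIP-qPCR that Hox promoters keep H3K27me3 while Foxp2 loses it.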